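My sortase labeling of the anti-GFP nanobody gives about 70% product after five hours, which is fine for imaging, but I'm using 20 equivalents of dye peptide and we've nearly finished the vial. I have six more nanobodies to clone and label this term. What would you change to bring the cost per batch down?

I'd drop to 3 to 5 equivalents of peptide and concentrate the nanobody, since peptide concentration drives the rate. Try these at 20 µL scale:

1. Concentrate the nanobody fourfold while keeping the peptide concentration unchanged, giving 5 equivalents.
2. Sample at one, three and five hours, because hydrolysis eventually erodes the yield.
3. Remove His-tagged sortase and unreacted nanobody on nickel resin, so lower conversion still gives clean product. Clone the new six with the His tag after the sortase motif.

Label only what you need, as 100 µg covers plenty of staining. When the vial runs out, couple NHS dye to a cheap, N-terminally protected glycine peptide containing one lysine, then deprotect and purify. For routine staining, direct NHS labeling of the nanobody is cheaper still, provided binding survives.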